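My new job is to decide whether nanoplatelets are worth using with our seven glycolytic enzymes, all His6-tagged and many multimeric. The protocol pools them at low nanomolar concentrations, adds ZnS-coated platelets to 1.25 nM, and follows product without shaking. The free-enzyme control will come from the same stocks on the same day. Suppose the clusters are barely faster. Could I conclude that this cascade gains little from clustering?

Most people would ask about batch variation, but shared stocks take care of that. What bothers me is that one route of assembly is standing in for all routes. Where parts stick rapidly and firmly, they may never shuffle into other arrangements, and the finished object's performance can depend on its history.

Here the platelets would capture enzymes from a pool, probably fixing their neighbors with no preference for successive reactions. A small gain would describe premixed clusters only. I might underestimate the platelets and drop a useful scaffold.

For this kind of cascade, pathway-order addition can give the most flux, premixing less, and reverse order the least. The structural explanation is unconfirmed and experience differs among labs, so I need my own comparison.

I'll begin with platelets in buffer and introduce the enzymes in glycolytic order, mixing gently and allowing 10 minutes apiece. I'll also try supplying a seventh of the platelets 10 minutes ahead of each enzyme, which can help further on dots but is unproven on platelets. Both go beside premixed and free enzymes in triplicate, with concentrations and final incubation matched. I'll judge the platelets by the fastest preparation.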